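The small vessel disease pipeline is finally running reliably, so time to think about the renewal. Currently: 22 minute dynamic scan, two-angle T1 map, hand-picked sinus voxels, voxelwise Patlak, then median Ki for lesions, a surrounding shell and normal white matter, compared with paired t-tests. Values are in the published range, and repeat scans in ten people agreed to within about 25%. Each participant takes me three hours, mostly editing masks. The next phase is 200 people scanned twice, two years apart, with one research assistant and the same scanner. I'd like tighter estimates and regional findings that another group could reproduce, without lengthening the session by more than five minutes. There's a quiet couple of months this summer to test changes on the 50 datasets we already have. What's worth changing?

I'd put the summer into automating the masks, since 400 scans at three hours each is 1,200 hours. In priority order:

1. Try SynthSeg plus a lesion tool such as BIANCA, trained on your edited masks. Erode tissue boundaries, exclude CSF, vessels and lacunes, and have the assistant correct only failures.
2. Spend the extra minutes on a B1 map, another flip angle or two and more baseline volumes. Flip angle errors can masquerade as regional differences. This needs a few new pilot scans.
3. Automate sinus selection, away from the inflow edge, and use each visit's haematocrit.
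4. Correct motion, omit the first pass from the Patlak fit while keeping it in the integral, and compare fitting regional average curves with your voxelwise medians.
5. Define a few atlas regions in a within-person template, tracking new lesions separately so that shifting masks don't create change. Compare lesions with normal white matter at similar depth.
6. Replace the t-tests with a mixed model including region, time and their interaction. Ki combines permeability and vessel surface, so report plasma volume (vp) and regional contrasts with and without vp as a covariate. Lesion and shell vp may be higher or lower than normal, so check yours. Lesions can have fewer, wider vessels holding more plasma per unit surface, so adjustment can hide a real permeability increase.

Judge changes by repeatability in your ten pairs and preserved tissue contrast in the 50, testing only a few prespecified variants to avoid overfitting. Your 25% is already respectable, so expect modest gains.

Run a few contrast-free scans too, because drift can rival the leakage signal. Then freeze and share a containerised pipeline, and schedule phantom checks around scanner upgrades.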